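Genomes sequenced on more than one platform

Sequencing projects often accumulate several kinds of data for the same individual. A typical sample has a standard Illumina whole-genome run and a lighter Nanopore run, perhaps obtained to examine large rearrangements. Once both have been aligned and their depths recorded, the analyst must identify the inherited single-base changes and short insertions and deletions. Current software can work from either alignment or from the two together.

Short reads sample each allele accurately, while R9.4.1 Nanopore reads frequently miscount repeated bases. When few, these long reads cloud otherwise clear evidence, even for callers trained on such mixtures. Adding 10× Nanopore to 30× Illumina may thus triple mistakes, harming indels most, so use Illumina by itself. Combine when short-read coverage is below roughly 15×, or when Nanopore approaches 30× and SNPs or duplications are the goal. The evidence is not uniform, so first compare joint and single-platform F1, by variant type, on an independent truth sample at your coverage.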